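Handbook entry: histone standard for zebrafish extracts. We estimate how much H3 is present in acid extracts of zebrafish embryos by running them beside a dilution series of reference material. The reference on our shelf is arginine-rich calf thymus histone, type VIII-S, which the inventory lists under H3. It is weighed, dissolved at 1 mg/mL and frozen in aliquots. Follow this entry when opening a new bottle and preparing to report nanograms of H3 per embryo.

The usual practice is to enter the powder's weight as H3 on the standard curve. However, "arginine-rich" also describes H4, and core histones purify together. Expect mainly H4 and H2 variants, with little H3. If H3 were a fifth of the powder, every embryo result would be five times too high.

1. Calibrate with recombinant or individually purified H3, because the curve needs a known amount of that protein.
2. Relabel type VIII-S as mixed core histones, with its lot number and mass concentration, so that nobody inherits the wrong name.
3. Before using it as a mixed reference, analyze it by tryptic LC-MS/MS. Group variants by family and count shared peptides once to avoid inflating the totals.
4. Confirm by 15% SDS-PAGE or quantitative immunoblot against purified standards, since H3's short tryptic peptides can be undercounted. Low H3 alone does not indicate failed digestion.
5. Multiply earlier results by the measured H3 mass fraction of the lot used. The expected composition rests on one laboratory's evidence, so your own measurement takes precedence.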